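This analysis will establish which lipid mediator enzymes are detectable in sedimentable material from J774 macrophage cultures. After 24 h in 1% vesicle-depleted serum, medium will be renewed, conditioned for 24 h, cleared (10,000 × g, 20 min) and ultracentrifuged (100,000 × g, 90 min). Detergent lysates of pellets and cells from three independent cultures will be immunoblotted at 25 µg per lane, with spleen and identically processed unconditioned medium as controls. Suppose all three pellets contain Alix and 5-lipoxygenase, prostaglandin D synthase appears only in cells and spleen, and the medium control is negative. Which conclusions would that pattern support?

Your blot responds to antibody-binding protein of a given size, whatever carried it into the pellet. Serum is one alternative source, since depletion leaves some bovine vesicles and protein. If serum alone produced the bands, however, they should also appear in the processed unconditioned medium. Its negative result answers that concern, provided you load at least an equivalent volume of starting medium.

Mitochondria or other debris from cells in low serum could also contribute. The 10,000 × g spin removes most intact mitochondria and large fragments, and 5-lipoxygenase is mainly cytosolic or nuclear, making mitochondria an unlikely source. Smaller fragments could survive clearing and give the same band even if secreted vesicles contained no enzyme. That would matter for a claim about vesicle cargo, but such fragments still belong to the sedimentable material you are asking about.

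Residual serum protein could take up part of the 25 µg load and hide a scarce enzyme. The cell and spleen bands show that the prostaglandin D synthase assay works, so its negative result is meaningful down to that detection limit.

The pattern would support concluding that J774 cultures reproducibly yield 100,000 × g material containing Alix and immunoreactive 5-lipoxygenase, which the medium alone does not explain. The prostaglandin D synthase isoform your antibody recognizes is present in the cells but undetectable in the pellets at this loading. Alix is consistent with vesicles being present, while enzyme activity and location inside vesicles remain separate questions.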